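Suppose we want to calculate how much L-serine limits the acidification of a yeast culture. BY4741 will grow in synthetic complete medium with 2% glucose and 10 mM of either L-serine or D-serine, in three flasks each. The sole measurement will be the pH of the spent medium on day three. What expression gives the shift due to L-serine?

At 10 mM, D-serine leaves the pH of these cultures where it would be without a supplement, whereas L-serine partly prevents its fall.

Let P be the day-three pH of an unsupplemented culture, and let a and b be the shifts caused by the L and D forms. Apart from measurement scatter, the flasks give:

pH(L) = P + a

pH(D) = P + b

Subtraction removes P:

pH(L) − pH(D) = a − b

This equals the desired shift, a, only when b is zero for the quantity being measured. That condition would fail for chronological lifespan, which D-serine extends at 10–30 mM in this system. There the subtraction would remove part of L-serine's benefit, and untreated cultures would have to provide the baseline.

Here the quantity is pH alone, so b = 0 and:

a = pH(L) − pH(D)

Keep the D-serine flasks as the baseline, and report the difference in mean pH, with its confidence interval, as L-serine's effect.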